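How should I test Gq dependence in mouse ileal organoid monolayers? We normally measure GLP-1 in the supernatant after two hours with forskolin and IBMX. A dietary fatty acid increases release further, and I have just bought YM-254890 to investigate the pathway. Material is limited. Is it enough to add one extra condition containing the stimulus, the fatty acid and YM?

Spend your first monolayers finding a stimulus that YM leaves alone. In GLUTag cells, as little as 100 nM YM reduces forskolin/IBMX-evoked GLP-1 output, whereas output evoked by 300 nM PMA is preserved. If organoids behave similarly, your extra condition would read low whether or not the fatty acid uses Gq.

That knowledge comes from a single cell line and inhibitor, so check it in your material. Test buffer, forskolin/IBMX at 10 µM each, 300 nM PMA and 50 mM KCl, all with and without YM and with no fatty acid. Start with 100 nM YM for 15–30 minutes, adjusting it against a Gq-driven calcium response.

Choose a spared stimulus, favoring PMA initially, and make sure the fatty acid still has a measurable effect on top of it. Then run basal, stimulus and stimulus-plus-fatty-acid wells under both pretreatments. Divide each fatty acid value by its matching stimulus-only value, subtract one and multiply by 100. An enhancement that diminishes with YM across independent cultures points to Gq.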